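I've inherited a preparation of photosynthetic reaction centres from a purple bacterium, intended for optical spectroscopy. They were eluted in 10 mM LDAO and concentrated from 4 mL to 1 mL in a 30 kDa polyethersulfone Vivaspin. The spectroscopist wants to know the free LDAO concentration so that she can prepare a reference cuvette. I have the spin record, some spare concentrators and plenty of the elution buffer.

LDAO forms small micelles, so my first instinct is that it washed through and remains at 10 mM. However, setting micelle mass against the cutoff is no way to predict retention. Even DDM, with much larger micelles, passes one type of 50 kDa device and accumulates in another.

What I need is a retention factor for this device at this starting concentration. On 30 kDa polyethersulfone, very dilute LDAO hardly accumulates, but near 10 mM I should expect a factor of about three quarters, where one means everything stays. Borrowing the dilute value would put me out about threefold.

The estimate is final = initial × [1 + factor × (fold − 1)], so 10 × (1 + 0.75 × 3) gives roughly 33 mM free LDAO. Protein-bound detergent is additional and doesn't belong in her reference.

These factors have had little replication. I'll spin elution buffer fourfold in a spare unit, assay feed, retentate and filtrate, and confirm that the amounts balance. If the protein is abundant or fouled the membrane, I'll have the preparation itself assayed as well.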